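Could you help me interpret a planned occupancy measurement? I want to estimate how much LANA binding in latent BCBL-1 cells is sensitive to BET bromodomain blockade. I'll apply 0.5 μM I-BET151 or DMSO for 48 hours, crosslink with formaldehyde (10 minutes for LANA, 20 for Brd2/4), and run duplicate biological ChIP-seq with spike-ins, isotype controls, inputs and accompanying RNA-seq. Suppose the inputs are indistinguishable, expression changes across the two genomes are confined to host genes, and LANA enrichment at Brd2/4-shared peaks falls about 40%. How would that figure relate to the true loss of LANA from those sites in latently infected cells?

Let's follow a cell from the moment we add the drug. Within minutes to hours, I-BET151 occupies bromodomains and loosens Brd2/4 from acetylated chromatin. Sensitive host transcripts fall, and over the next two days growth probably slows. Does the virus stay latent through this? If it reactivated, newly replicated genomes and redistributed LANA could lower enrichment for a different reason. But we would then see RTA and downstream lytic transcripts rise, and replication would raise viral coverage in the inputs. Lytic transcription is so strong that even a small reactivating minority should show. With viral expression and inputs unchanged, we can dismiss reactivation as the source of a 40% fall.

Next we follow LANA through those 48 hours. Its transcript is steady, the protein is long-lived and episome abundance is unchanged, so a large fall in its supply is unlikely. Altered host transcription or cell cycling may contribute to its departure from some sites. That limits what we can claim about direct tethering, but it still counts as binding sensitive to BET blockade.

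Then we harvest and add formaldehyde. A long drug-free wait could let binding recover, but nothing in the plan calls for one, and fixation captures contacts within minutes. LANA gets ten minutes in both arms, so its capture efficiency should largely cancel in the ratio. The longer Brd2/4 fixation does not enter that comparison, while the spike-ins preserve any global decrease and the isotype controls show the background.

So we are measuring cells that are still latent, and the spike-in-normalized fall above background should approximate the true loss: about 40% less LANA at those shared sites after 48 hours of 0.5 μM I-BET151. This is an average across cells and sites, and the remaining 60% need not be BET-independent, since blockade at that dose may be partial.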